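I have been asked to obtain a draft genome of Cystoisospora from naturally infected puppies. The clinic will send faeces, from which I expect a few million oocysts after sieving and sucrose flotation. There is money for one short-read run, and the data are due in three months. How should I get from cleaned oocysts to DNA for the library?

I will be recovering a little material from a great deal of something else, then treating everything recovered as my target. Anything that withstands the cleaning gets counted too, and it can outweigh the target. Chemists grafting polymer onto cellulose face this when loose polymer particles lodge in their precipitate, survive the washes and register as attached.

My stowaways would be dog and bacterial DNA. They would make the yield look generous while using up my only run.

The useful precedent is Eimeria tenella, where newly cleaned oocysts can give next to no parasite reads. About five weeks in dichromate can improve nuclear depth around fortyfold, probably by letting contaminating DNA break down. Sporulation alone delivers little of this, and organellar reads are no reason to hurry. The evidence is slight even there, so I must check whether Cystoisospora behaves similarly.

I'll clean the oocysts on arrival and keep them unfrozen and agitated in 2% potassium dichromate at about 21°C, reserving five weeks. Each week I'll extract a small aliquot and measure parasite nuclear copies per nanogram by qPCR. Once that levels off, I'll wash the rest, break them with 0.5 mm glass beads and extract.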